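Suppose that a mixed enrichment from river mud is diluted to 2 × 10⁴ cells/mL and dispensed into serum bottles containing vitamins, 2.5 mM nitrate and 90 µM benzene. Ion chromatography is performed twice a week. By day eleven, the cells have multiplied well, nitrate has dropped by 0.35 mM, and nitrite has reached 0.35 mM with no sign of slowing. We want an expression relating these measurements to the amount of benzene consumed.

Let A be nitrate consumed and N be nitrite formed. Reduction to nitrite takes two electrons, and reduction to nitrogen gas takes five. Assuming denitrification, the electrons accepted are

E = 2N + 5(A − N).

Let B be benzene consumed, f the fraction of its 30 electrons respired, and D the electrons from other donors. Then E = 30fB + D, so

B = (E − D)/(30f).

This becomes N/15, or N/10 with f near two-thirds, when A = N and D = 0.

The assumption about D matters most. After heavy dilution, other community members can grow first, and D can account for essentially all of E. Here E is 700 µM electrons, yet B is probably near zero. When degradation starts, nitrite tends to lag behind nitrate loss, so even background-corrected nitrite can underestimate B severalfold.

We therefore obtain D by calculating E in benzene-free bottles, measure B by gas chromatography against uninoculated controls, and use the equation as a check. Vitamin-free bottles test whether vitamins supply D, which timing alone suggests. Until then, we report only nitrate-reducing activity.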